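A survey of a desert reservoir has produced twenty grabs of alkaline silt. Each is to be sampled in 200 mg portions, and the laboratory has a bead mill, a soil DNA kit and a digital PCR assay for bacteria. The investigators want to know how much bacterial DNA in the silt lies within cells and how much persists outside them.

Suppose washing releases cells containing W copies, while A copies remain in attached cells. Lysing the released cells alone, with efficiency e, gives eW.

Including silt makes W + A available, but multiplies efficiency by a factor r, perhaps through adsorption or shielding. The yield becomes re(W + A). Including everything therefore loses whenever

r < W/(W + A).

Even at 200 mg this can happen, with sediment recovery sinking under 1%. Soil, compost and sludge tend to favor returning the solids. Laboratories report conflicting outcomes, so measure both yields for each matrix.

Spike replicates with about 10^7 cells each of identifiable gram-positive and gram-negative strains. After 15 minutes, wash three times with 0.12 M sodium phosphate (pH 8), removing silt at 500×g for 10 minutes. Pellet the pooled washes at 10,000×g for 30 minutes, keeping both spins cold. The supernatant supplies extracellular DNA.

Bead-beat pellets with and without silt in the same buffer. If silt lowers the spike counts, exclude it. Confirm with native 16S yields, since fresh spikes probably overstate W.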